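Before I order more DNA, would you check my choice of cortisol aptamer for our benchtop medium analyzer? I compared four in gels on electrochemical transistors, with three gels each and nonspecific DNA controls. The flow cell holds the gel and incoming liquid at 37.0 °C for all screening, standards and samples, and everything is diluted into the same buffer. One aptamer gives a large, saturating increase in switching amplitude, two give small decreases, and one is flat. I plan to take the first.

Your choice is sound. A comparison at one temperature misleads when the sensor will later run at another, because an aptamer's refolding signal can fade or invert even though it still binds. Your flow cell holds screening, calibration and use at 37.0 °C, so the response you ranked is the one you will get. The flat candidate might work elsewhere, but that would not help this analyzer.

Calibrate as usual. Repeat blanks until the amplitude stabilizes at ΔV₀, then add cortisol standards in ascending order, allowing 15 minutes for each. Calculate R = ΔV − ΔV₀ and confirm that it clearly exceeds the nonspecific DNA response. Fit R = Rmax·c/(KD + c), where c is free cortisol and KD is the apparent dissociation constant. An increase is as usable as a decrease.

Read unknowns as c = KD·R/(Rmax − R) and multiply by the dilution factor. Dilute further if a reading approaches the plateau, and check recovery with spiked medium. You can place the order without screening additional temperatures.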